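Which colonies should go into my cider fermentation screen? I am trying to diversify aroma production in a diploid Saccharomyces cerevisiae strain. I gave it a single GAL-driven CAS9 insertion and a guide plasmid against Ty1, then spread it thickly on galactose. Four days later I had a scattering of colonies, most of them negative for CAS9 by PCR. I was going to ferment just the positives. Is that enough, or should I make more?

Put the CAS9-negative colonies back on your list. PCR tells you whether the gene is there now, but it cannot tell you whether the enzyme was active earlier.

Breaks at dispersed Ty1 copies cause a great deal of chromosome loss and loss of heterozygosity, either of which can eliminate a lone CAS9 insertion. Your negatives were therefore probably cut, altered and then rescued by one of those alterations. Treating them as untouched cells would waste most of your diversity.

Cure both classes of the guide plasmid before fermenting, because leaky expression can keep changing the positives. Expect around three changes per isolate apart from aneuploidy, split about evenly between rearrangements and loss of heterozygosity. That number is poorly established across strains, so sequence several negatives alongside your cider parent. Record whatever removed CAS9 apart from the other changes, as survival selected it.

If you need more candidates, use two to four hours of galactose followed by glucose. You should get similarly altered isolates while keeping most cells alive, whereas days of exposure spare around one in a thousand.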